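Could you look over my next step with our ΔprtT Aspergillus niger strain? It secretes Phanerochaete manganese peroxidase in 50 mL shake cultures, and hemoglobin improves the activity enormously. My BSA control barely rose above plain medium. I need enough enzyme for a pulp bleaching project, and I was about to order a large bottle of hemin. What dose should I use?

Hold the bulk order, because hemin may do nothing. BSA reproduces little of hemoglobin's benefit, so it can suggest a heme shortage where none exists. Heme-free soy protein or skim milk can deliver the whole gain, even in a ΔprtT host.

Autoclave 50 g/L stocks for 15 minutes, then try soy at 5 g/L and milk at 7.5 g/L, with a dose on either side. Alongside them, run plain medium, filtered hemoglobin, fresh hemin, and soy with hemin. Give every flask 5 g/L casamino acids, and grow at 25 °C, initial pH 4.5 and 200 rpm.

Assay daily through day four. Using blank-corrected values at the same time and protein dose, divide each protein's gain over plain medium by hemoglobin's gain. A ratio around one or higher means you can make your enzyme without added heme, although purification will be messier.

Some laboratories do find hemin useful, so let your own flasks decide. Buy more only if it improves on plain medium or on soy alone.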